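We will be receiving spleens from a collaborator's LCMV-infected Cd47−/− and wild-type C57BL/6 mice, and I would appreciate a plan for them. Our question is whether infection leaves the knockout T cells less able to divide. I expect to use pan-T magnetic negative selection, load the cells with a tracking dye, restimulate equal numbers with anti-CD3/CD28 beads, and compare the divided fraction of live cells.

First find out what each isolate contains. In uninfected mice, immature NK cells pass through the Miltenyi Pan T Cell Isolation Kit II because they lack its depletion markers, and knockouts have more. NK1.1+ cells then divide during stimulation, especially in knockout wells, and enter any all-live-cell result. Viral infection can reverse the splenic NK excess, so you cannot assume which group will carry more.

1. Ahead of dye loading, Fc-block and stain every isolate for viability, CD3, CD4, CD8, NK1.1 and CD122. Draw the NK gate using unselected spleen.
2. Determine the T-cell and contaminant shares of live singlets.
3. Set each well's live count to the required T cells divided by the CD3+ share.
4. Restain after culture and analyze NK1.1-negative CD4+ and CD8+ cells, since restimulation reduces CD3 staining.

Where contaminants are abundant or imbalanced, add matched wells of purer cells, trying CD4/CD8 sorting first, and require the defect to persist there. Judge the knockout's capacity to divide from the T-cell gates alone.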